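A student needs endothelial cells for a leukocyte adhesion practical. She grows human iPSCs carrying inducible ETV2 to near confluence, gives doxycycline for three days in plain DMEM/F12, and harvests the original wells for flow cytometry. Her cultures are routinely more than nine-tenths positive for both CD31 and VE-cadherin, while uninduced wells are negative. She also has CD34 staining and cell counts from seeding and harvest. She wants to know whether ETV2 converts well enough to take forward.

**Question 1. What is the usual way to judge a factor, and where can it fail?**

The usual way is to seed once, induce in one medium and read the markers. Its flaw is that a capable factor can score low because of how the cells were cultured. SOX17 may convert very few undisturbed cells yet approach half after sparse replating on day 2, although that evidence comes mainly from one line. ETV2 may convert only about a third in LaSR basal and nearly all in plain DMEM/F12. Before rejecting a factor or ranking it against others, one therefore compares base media, with and without replating.

**Question 2. Does that flaw affect her decision?**

It does not. Her score is already high, in a medium that suits ETV2 without passaging, so there is no poor result for culture conditions to explain. She is also making no claim that ETV2 beats another factor. She can take the result at face value and keep her protocol. Extra media and a passage would add work without changing her answer.

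**Question 3. How should she proceed?**

She should complete the ordinary checks for a hit.

1. She gates on live single cells, sets thresholds with her controls, and reports VE-cadherin, CD31 and CD34 individually, because they can diverge.
2. She calculates yield per starting cell as positive fraction × cells harvested ÷ starting cells. No split correction is needed, because she harvested the original wells.
3. She divides the number of endothelial cells the class needs by that yield to find how many cells to seed.
4. She confirms conversion in a second iPSC line.
5. She tests acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α. The last is especially relevant to leukocyte adhesion.

If yield and function are adequate, she can use the cells.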